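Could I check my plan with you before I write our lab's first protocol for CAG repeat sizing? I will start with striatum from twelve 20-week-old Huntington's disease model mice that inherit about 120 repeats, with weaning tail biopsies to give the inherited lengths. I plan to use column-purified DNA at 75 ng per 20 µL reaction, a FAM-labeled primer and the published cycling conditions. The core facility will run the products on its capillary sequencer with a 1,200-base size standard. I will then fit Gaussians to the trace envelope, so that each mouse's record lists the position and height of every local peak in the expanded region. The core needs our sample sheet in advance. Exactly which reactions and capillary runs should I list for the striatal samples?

Would one PCR and one run per striatum do? For a modal length, probably, but I am being asked to record every local peak, including faint ones.

Will the products fit the standard? The inherited tract is 120 × 3 = 360 bases. Allowing roughly 100 bases of flank, I can size up to (1,200 − 100)/3 ≈ 367 repeats, which should cover most of the signal at 20 weeks.

Is there enough template? At about 6 pg per diploid genome, I have 75,000/6 = 12,500 mutant copies. That is ample for the main distribution. However, a length carried by 0.1% of cells starts from only 12,500 × 0.001 ≈ 12 molecules, and long repeats amplify inefficiently. Chance in sampling and early cycles could therefore put bumps in the sparse end of the envelope.

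Would Gaussian fitting remove them? It smooths the three-base stutter ladder, but it can fit an accidental bump as readily as a real population. Nor can I use the other mice as a check, since their peaks may truly differ.

Could I just inject each product twice? That tests the instrument, but a bump made during PCR would appear both times. I need separate amplifications of the same DNA, and a third would help settle disagreements between two.

What goes on the sheet, then? I would list three independent 75 ng PCRs per striatum, unpooled, each with its own capillary run and size standard. That makes 12 × 3 = 36 striatal reactions and 36 runs, plus a no-template reaction and its run, with the tails in the same batch. I would fit each trace separately and record only peaks that recur in all three within about two repeats, giving their mean position and normalized height.

How sure am I? I confidently expect the main peaks to reproduce, and suspect that some minor ones will not.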